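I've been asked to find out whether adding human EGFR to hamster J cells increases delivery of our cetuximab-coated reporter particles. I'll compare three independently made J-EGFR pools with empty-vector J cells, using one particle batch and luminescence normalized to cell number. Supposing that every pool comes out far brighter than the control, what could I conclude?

The obvious objection is a freak clone, but three independent pools dispose of that.

I am also using a host as a baseline without knowing everything it can do, and native activities can masquerade as background. J cells can take in a little targeted material through a cetuximab-blockable route, probably their own EGFR. That would mislead me if I called their signal nonspecific, or quoted selectivity over receptor-free cells.

But my question is only what adding the human receptor gains. The hamster receptor may well be working, and if so it belongs in the baseline, since it is part of what the cells could do already. However the control signal divides between that route and nonspecific uptake, the increase over it is the same.

I'll run the comparison as planned, subtract vehicle blanks, and calculate engineered minus control for each pool. A consistent excess will let me conclude that expressing human EGFR increases delivery by that amount.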